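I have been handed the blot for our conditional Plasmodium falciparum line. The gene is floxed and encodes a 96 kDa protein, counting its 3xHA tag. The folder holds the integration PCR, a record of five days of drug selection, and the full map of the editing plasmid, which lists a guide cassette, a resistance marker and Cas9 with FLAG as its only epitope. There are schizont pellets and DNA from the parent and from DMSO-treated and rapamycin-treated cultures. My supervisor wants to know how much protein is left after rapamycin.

Before I measure an anti-HA band, I want to know what in these cells carries HA. Many pDC2-type plasmids encode 3xHA-tagged Cas9, which can remain expressed after a selection as short as ours. It runs near 168 kDa and can give a second band near 95 kDa, presumably a fragment. That would sit almost on top of my target, and the parent could not expose it because the parent never received Cas9. I would then need a control line expressing the same Cas9 without the tagged target.

Our map, however, shows only FLAG on Cas9. Whether or not the enzyme persists or breaks down, it has no HA to detect. The target is the only HA-tagged protein here, so the parent is the right negative control and the ordinary blot will do.

1. I will confirm excision by PCR on DNA from the rapamycin culture, with the DMSO culture alongside.
2. I will check that the pellets are matched for stage, so that a difference in development does not pass for depletion.
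3. I will load equal parasite numbers of the parent, DMSO and rapamycin samples, adding a few dilutions of the DMSO lysate to establish the linear range and detection limit.
4. I will probe for HA and a loading control, then image the whole membrane without saturation.
5. I will assign the band near 96 kDa to the target if it is absent from the parent and falls after excision.
6. I will subtract local background and divide each target signal by its loading control. The percentage remaining is 100 times the normalised rapamycin value divided by the normalised DMSO value.

If some of that band remains, I will report it as residual target and compare it with the excision PCR. If none is visible, I will report the level as below the detection limit.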